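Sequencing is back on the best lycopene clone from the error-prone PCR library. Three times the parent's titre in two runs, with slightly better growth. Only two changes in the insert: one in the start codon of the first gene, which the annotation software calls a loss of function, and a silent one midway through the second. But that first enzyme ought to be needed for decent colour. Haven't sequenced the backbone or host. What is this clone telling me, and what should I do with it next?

Most likely the start codon change has reduced translation of the first enzyme without abolishing it, and the parent was making too much. E. coli can initiate at several alternative codons, which annotation software often calls a lost start, or occasionally at a nearby in-frame start. Less enzyme could ease protein burden or the drain on essential isoprenoid precursors, explaining both better growth and higher titre, but measure the protein before claiming that it fell. The silent change is probably a passenger, although a backbone or host mutation remains possible.

Freeze a stock, send the whole plasmid for sequencing, and retransform it alongside the parent plasmid into fresh host. Meanwhile, put the start codon change alone into the parent and revert it in the winner. Compare three or four colonies of each at the same harvest time, measuring lycopene per volume and per cell density, with extracts kept dark.

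If the gain follows the start codon, randomize that codon to NNN, since one lucky mutation is unlikely to have hit the optimum. Prescreen 100 to 200 colonies by colour and assay the best. Don't choose codons from a reporter table, because their strengths can shift severalfold and change rank between genes. Alternatively, screen a small ribosome binding site library for that gene with its normal start restored. If the gain follows the plasmid but not that codon, test the silent change and any backbone changes, especially those affecting copy number. If it disappears on retransformation, sequence the original host against its parent.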